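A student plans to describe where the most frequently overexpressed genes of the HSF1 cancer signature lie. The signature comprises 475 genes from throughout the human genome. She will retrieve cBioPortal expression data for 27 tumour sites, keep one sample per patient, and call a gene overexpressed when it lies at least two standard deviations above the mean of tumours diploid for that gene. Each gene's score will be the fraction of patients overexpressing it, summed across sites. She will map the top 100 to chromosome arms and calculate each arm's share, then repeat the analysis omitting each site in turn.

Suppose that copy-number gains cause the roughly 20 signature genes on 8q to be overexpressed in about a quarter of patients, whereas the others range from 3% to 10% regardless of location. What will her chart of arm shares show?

Start with the scores. A gene overexpressed in about a quarter of patients across 27 sites scores roughly 0.25 × 27, or 6.75. The other genes score between 0.03 × 27 and 0.10 × 27, or about 0.8 to 2.7. The 20 or so genes on 8q therefore head the ranking, and all enter the top 100. Because the reference consists of tumours diploid for each gene, tumours with gains do not raise the threshold and hide their own overexpression.

The remaining 80 places go to the highest scorers among the other 455 genes. Their scores are unrelated to location, so each arm will place about 18% of its signature genes in the list, with some sampling scatter.

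Her chart shows raw shares, so could another arm rival 8q simply by carrying more genes? To expect 20 places, it would need about 114 signature genes, nearly a quarter of the total. That is implausible for a signature drawn from throughout the genome, where even the most gene-rich arms hold only roughly 5% to 6% of genes. An arm with 30 signature genes would expect about five places.

Omitting one site removes only one of 27 contributions to each score. With gains spread across many tumour types, this cannot close the gap between 8q and the rest. Genes near the hundredth position will swap in and out, slightly altering the smaller bars.

**Her chart will show one dominant bar, with 8q supplying about 20% of the top 100, nearly five times its 4% share of the signature. Other arms will each supply from zero to several per cent, and the 8q peak will persist whichever site is omitted.**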